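Choosing a redox probe for thin imprinted films

Cefalexin-imprinted poly(indole-3-acetic acid) on glassy carbon or boron-doped diamond suppresses ferrocenedimethanol, hexaammineruthenium and ferri/ferrocyanide currents before template extraction. Afterwards, it clearly hinders only ferri/ferrocyanide, and the other two respond weakly, if at all, to rebinding. Use ferricyanide, even if an anionic probe seems wrong for an acidic film. Over 10–1000 nM cefalexin, expect its peak to fall by roughly a quarter to two-thirds, against roughly a tenth to a third on non-imprinted films.

The other probes may transfer electrons over greater distances or escape repulsion by the film, but neither explanation has been shown. Ferricyanide might instead be more sensitive to any surface change, including nonspecific adsorption or soaking. A large response does not prove specific binding: imprinted and non-imprinted calibration slopes are nearly equal on glassy carbon, though about threefold apart on diamond.

Prepare the film with five voltammetric cycles in 1 mM indole-3-acetic acid and 0.5 mM cefalexin. Workable conditions are 20 mM phosphate, pH 7.2–7.4, and 100 mV/s, from −1.0 to +1.2 V on glassy carbon or −1.6 to +1.6 V on diamond, versus Ag/AgCl. Omit cefalexin for non-imprinted controls.

Extract for 30 minutes in 2 mL of stirred 0.1 M NaOH. Methanol, phosphate buffer, shorter times and a full hour all work less well. Incubate for 30 minutes in 2 mL of stirred aqueous sample. Do both at room temperature, rinsing with 10 mL of ultrapure water between steps. Use a fresh film for each measurement, because re-extracted films are unreliable.

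Read the peak in 10 mM ferricyanide in 20 mM phosphate, before (I₀) and after (I) incubation. Workable differential pulse settings are +0.55 to −0.30 V, with −100 mV, 50 ms pulses at 20 mV/s. Plot S = (I₀ − I)/I₀ against log concentration over 10–1000 nM for both films.

The probe ranking is established only for this film, about 7 nm thick after extraction. For other polymers, other templates or thicker films, check it.

Record cyclic voltammograms of all three probes on imprinted and non-imprinted electrodes when bare, polymerized, extracted and incubated, including analyte-free incubations. Keep whichever probe's imprinted response most clearly exceeds both controls. If controls fall equally, rework the film. If every probe regains its bare current, extract more gently. If all stay blocked, try fewer cycles or longer extraction.

A neutral or cationic probe is right when it wins that comparison. If you cannot run it, start with ferricyanide and a non-imprinted control.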